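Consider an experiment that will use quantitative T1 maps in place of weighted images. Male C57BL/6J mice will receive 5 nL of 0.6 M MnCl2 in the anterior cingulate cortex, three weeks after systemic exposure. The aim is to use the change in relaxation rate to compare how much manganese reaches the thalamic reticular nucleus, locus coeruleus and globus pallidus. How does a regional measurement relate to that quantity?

The rise in R1 = 1/T1 is approximately proportional to the added manganese present:

ΔR1(t) ≈ r1 × C(t), where C(t) = cumulative arrival − cumulative loss, per unit volume.

A late map therefore measures what remains. Between two scans,

ΔR1(24 h) − ΔR1(6 h) ≈ r1 × (arrival − loss during that interval).

This difference can have either sign, and one map cannot reveal which. After this injection, the pallidum keeps gaining signal, whereas the reticular nucleus and locus coeruleus enhance by 6 h and fade by 24 h. Expect T1 maps to follow suit, so that a 24 h map understates those two.

Finding the sign requires two delayed measurements. Acquire maps before injection and at 30 min, 6 h and 24 h, a serviceable though unoptimized schedule. Align them, average R1 in a 0.3 mm cube per target per side, subtract baseline and compare the delayed values.

The equations identify neither the peak, the cause of fading nor the route. Early signal beside the fourth ventricle might arrive through cerebrospinal fluid. Report both times as manganese present, and label the route unresolved if ventricular fluid or lining also rises.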